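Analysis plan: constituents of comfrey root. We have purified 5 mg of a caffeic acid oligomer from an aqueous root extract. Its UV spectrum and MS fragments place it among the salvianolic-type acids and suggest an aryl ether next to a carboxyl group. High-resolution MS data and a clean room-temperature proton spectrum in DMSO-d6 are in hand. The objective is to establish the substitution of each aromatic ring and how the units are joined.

The initial C–H count will be treated as a lower bound. In these acids, individual aromatic and oxymethine signals can broaden into the baseline while their neighbours stay sharp, making a ring appear more substituted than it is. Carbon signals can vanish too, so room-temperature ¹³C and HSQC spectra will not be accepted as proof of absence.

1. We will derive the formula from the accurate mass and calculate missing H = formula H − observed C–H − exchangeable H. No shortfall will be assigned to hydroxyl groups by default.
2. We will integrate against a sharp one-proton signal and list couplings without partners. An aromatic doublet of doublets near 8 and 2 Hz requires a meta proton, visible or otherwise. If the assignments already satisfy the formula, we will proceed to step 6. If both proton and carbon counts are about half those expected, we will consider symmetry.
3. Otherwise, we will perform the central experiment, adding a few microlitres of D2O to the same tube and reacquiring. OH and COOH signals will disappear, but the overlay will be searched specifically for new peaks. Recovered C–H signals, including broad singlets, will enter a fresh count.
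4. If carbons or correlations are still lacking, we will acquire HSQC and HMBC at about 328 K and take carbon shifts from the cross-peaks.
5. Should broadening persist, we will try methanol-d4 or acetone-d6 and retain the conditions giving the fullest spectrum.
6. Only then will we assign the rings and connect the units by HMBC, using NOESY where correlations across an ether are absent.

A structure will be accepted when every coupling has a partner and every atom is accounted for. Because this approach rests on few compounds, the D2O volume and temperature are starting values, to be adjusted by comparing successive spectra.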